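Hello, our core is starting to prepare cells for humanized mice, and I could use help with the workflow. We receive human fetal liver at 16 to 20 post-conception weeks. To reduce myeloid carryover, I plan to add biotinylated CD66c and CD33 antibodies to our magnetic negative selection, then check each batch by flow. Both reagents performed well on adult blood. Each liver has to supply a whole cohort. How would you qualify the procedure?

Most people would begin by running the column and checking CD34 purity in the flow-through. That can look excellent even when many of the wanted cells remain on the magnet. In liver of this age, CD66c and CD33 are each present on a substantial part of the CD34+ population, perhaps the majority. Adult blood gives no warning of this.

Qualify the antibodies on undepleted material first.

1. Reserve cells from several donors. Stain for CD34, CD38, CD45RA, CD90 and CD49f, ideally with CD201 and GPI-80. Assign every proposed depletion marker its own color, including those in any purchased cocktail.
2. Include Fc block and an adult blood mononuclear sample for comparing brightness. Define positivity with fetal fluorescence-minus-one tubes, even if that puts the dominant peak above the line.
3. Transform the data as asinh(x/cofactor), tuning the cofactor so background does not split. Combine equal live singlet counts in one UMAP, and look for multiple donors in each fetal cluster.
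4. Color the CD34+CD38−CD45RA− area by each depletion marker, concentrating on cells carrying several stem markers. Recheck each donor on two-parameter plots, and record brightness and percent positive.
5. Make your decision from the predicted loss, which is marker-positive phenotypic stem cells divided by total phenotypic stem cells. Omit CD66c and CD33 unless it is trivial. This step matters most.
6. Work out the input for your flow check by dividing the events required by the product of the rarest gate's frequency, viability, CD34 purity and recovery. Count double negatives directly, as the two antigens may travel together.

The expression pattern rests on sparse, descriptive evidence. If your staining seems implausible, revisit titration and unmixing and test a different clone. It also does not prove that CD66c-positive cells engraft. To learn that, you would need to sort and transplant the fractions separately.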